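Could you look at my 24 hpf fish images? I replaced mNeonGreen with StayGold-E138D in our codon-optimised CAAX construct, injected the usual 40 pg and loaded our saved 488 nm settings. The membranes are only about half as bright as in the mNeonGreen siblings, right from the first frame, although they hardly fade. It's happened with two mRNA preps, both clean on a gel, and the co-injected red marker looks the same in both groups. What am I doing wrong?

Probably nothing. As a membrane marker in day-old zebrafish, StayGold-E138D gives about half the signal of mNeonGreen at 488 nm, so start by doubling the laser power. Published brightness values describe purified, mature protein, while your signal also depends on how well it folds, matures and persists in the fish, though which of these limits it is unclear. Two clean preps and a matching red marker argue against RNA or injection problems, and resistance to fading is a separate property from brightness.

Even at double power it should outlast mNeonGreen. Check that your usual signal returns, the embryos develop normally and the red marker lasts. Doubling the line averaging is an alternative. You could also try 80 pg, watching for toxicity and internal labelling.

Check your saved detection window too. StayGold emits at about 505 nm, against 517 nm for mNeonGreen, so a window starting at 510 nm or later loses much more of its light. Use roughly 495 to 550 nm, but expect a gap to remain. The 488 nm line itself suits StayGold well.

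Before switching for good, run both constructs through a full-length recording with powers set to give the same starting signal, since equal power flatters the dimmer protein's endurance. For snapshots and short movies I'd stay with mNeonGreen. If you need both brightness and endurance, test mStayGold, a different monomeric variant, in the same backbone. It should roughly match mNeonGreen at your old power and fade more slowly.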